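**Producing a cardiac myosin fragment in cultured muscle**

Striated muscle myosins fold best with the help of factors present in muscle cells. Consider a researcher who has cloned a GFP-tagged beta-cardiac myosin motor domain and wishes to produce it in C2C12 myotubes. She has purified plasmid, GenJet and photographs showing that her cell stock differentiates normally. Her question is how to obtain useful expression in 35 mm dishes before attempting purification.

The decisive factor is the state of the cells when they receive DNA. Cells transfected in suspension, as the manufacturer advises, form sparse, stunted myotubes, while established myotubes transfect poorly. The proper target is an adherent myoblast sheet at approximately 95% confluence, obtained about 36 hours after seeding 300,000 cells.

Complexes are prepared from 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM. After 15 minutes at room temperature, they are dripped onto cells whose medium has been replaced with an equal volume of serum-free DMEM. A 20-minute exposure at 37°C is sufficient, after which 2 mL warm growth medium is added.

Differentiation begins 3.5 hours later. The sheet is washed with PBS and fed daily with 2 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, 1% GlutaMAX, 1% nonessential amino acids and 1% antibiotic-antimycotic. On day 7, fusion is assessed by microscopy and expression by immunoblotting.

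These checks matter because experience with the procedure is limited, and full-length myosin remains untested.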